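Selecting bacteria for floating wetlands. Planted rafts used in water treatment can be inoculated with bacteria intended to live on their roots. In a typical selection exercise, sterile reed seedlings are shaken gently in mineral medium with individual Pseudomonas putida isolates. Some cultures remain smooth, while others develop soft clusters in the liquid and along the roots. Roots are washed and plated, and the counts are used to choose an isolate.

The clusters along the roots are the important observation. They may be fragile biofilm holding much of the population. A washed-root count omits whatever breaks loose, and washing until the clusters vanish increases the bias against these isolates.

Colonize at least twelve seedlings per isolate for two days, plus imaging specimens. Standardize rinsing to two gentle immersions, and photograph the specimens before and after. Harvest half the seedlings. Pair each of the others with a sterile plant in uninoculated medium, shake for another two days, and rinse and harvest the newcomer. This measures spread, to which detachable clusters may contribute.

Sonicate each root in 1 mL of saline until counts plateau, verify dispersal by microscopy, and plate dilutions:

CFU/mm = colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm).

Order isolates by mean log count in each assay. Prefer the spread result when the orders conflict and photographs reveal large losses. Direct counts may suffice if little detaches or firm adhesion is the goal. Experience is limited to hydroponic Bacillus, making the photographic check essential for other genera.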